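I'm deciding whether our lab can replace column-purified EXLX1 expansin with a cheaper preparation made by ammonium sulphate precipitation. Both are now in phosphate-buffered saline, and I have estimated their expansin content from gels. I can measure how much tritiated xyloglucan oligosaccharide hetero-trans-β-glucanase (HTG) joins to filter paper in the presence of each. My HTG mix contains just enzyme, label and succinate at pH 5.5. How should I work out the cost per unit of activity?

First find the pH at which your purified expansin differs most from saline alone. Try 4.5, 5.5, 6 and 6.8 in triplicate, adjusting the succinate in mock mixtures because phosphate moves the pH. Compute (expansin − blank) / (saline − blank), using counts from inactive HTG as the blank. Select the largest consistent ratio that has a solid signal. Expect a peak at 4.5, a modest response at 6–6.8 and roughly 1 at 5.5. Your present buffer suits HTG best, but would leave you pricing noise.

Then add 0.1% bovine serum albumin to the HTG mix, giving 0.33 mg/ml after threefold dilution. Albumin appears to prevent HTG being immobilised on cellulose. Without it, contaminating proteins could do that job and flatter the cheaper preparation. Confirm that each preparation still stimulates with extra albumin and gives only background without HTG.

Finally, read the cheap material against a purified-expansin dose curve from the same run, and divide cost by purified-equivalent micrograms. Supporting evidence is limited, so spike in purified expansin and check its recovery before switching.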